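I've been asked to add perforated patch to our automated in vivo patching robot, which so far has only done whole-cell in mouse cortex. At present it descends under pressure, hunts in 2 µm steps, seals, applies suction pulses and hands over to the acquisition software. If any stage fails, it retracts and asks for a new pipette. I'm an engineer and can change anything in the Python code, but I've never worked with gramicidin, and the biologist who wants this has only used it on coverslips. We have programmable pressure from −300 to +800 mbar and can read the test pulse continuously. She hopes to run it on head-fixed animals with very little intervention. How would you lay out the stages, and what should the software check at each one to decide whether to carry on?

Keep your sequence, but replace break-in with waiting, and lock out suction and zaps after sealing.

Backfill with gramicidin freshly mixed at 80 µg/mL in 37 °C internal, and accept 4 to 7 MΩ. If sealing suffers, front-fill with plain internal. Pressure expels the clean solution, so enter briefly at 100 to 200 mbar and hunt at 20 to 30, allowing roughly three minutes. Require a gigaseal, then vent.

Fit access resistance from the test transients every few seconds. Hand over when it's below 100 MΩ and stable within 10% for three minutes. Retract if it's still above 100 MΩ ten minutes after sealing, since good patches perforate quickly with this mix and slow ones rarely become usable. Keep monitoring, and flag single-step drops as rupture or rising holding current as leak. Recheck after movement.

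Finish with deliberate break-in. With high-chloride internal, the GABA reversal should jump towards 0 mV. Log everything, and tune thresholds in anaesthetised mice first. The timeout is approximate, and front-filling or weaker gramicidin may need longer, so extend it if successes cluster near the deadline and slower patches prove usable.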